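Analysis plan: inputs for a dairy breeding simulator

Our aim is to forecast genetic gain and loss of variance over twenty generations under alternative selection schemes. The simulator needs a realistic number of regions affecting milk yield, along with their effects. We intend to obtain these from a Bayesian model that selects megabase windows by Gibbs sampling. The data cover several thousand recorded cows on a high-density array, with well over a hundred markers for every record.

The forecasts depend on P, the proportion of windows with effects, because spreading variance over too many regions changes how fast selection uses it up. At our marker-to-record ratio, a model with one effect variance can return nearly all windows when the truth is nearer a tenth, most likely because empty windows capture random error in the records. Giving each window a variance lets it fall silent while still included, so the simulator would essentially inherit our starting guess. We will therefore settle P first.

1. We will create a few test traits with known P from our own genotypes and record count. They will match the heritability of milk yield and cover both a few hundred common causal variants and plausible rarer ones.

2. We will prepare an evenly spaced subset with about a dozen markers per record, equivalent to some 50,000 for 4,000 cows. It needs testing too, as a sparse panel can still overestimate when records are few.

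3. Markers in an included window will enter with probability k/m, limited to one, where m is the window's marker count. We will set k to 10 for the subset and 2 for the dense array.

4. The effect variance will receive a scaled inverse chi-square prior with four degrees of freedom, mean Va/(H × P₀ × W × k) and scale half that mean. The terms are additive variance Va, average heterozygosity H, initial or fixed proportion P₀ and total windows W.

5. We will fit the single-variance model to both marker sets from 0.04 and 0.4. Passing requires returning the known P, however well the chains agree.

6. A passing dense array will supply P directly. If the subset alone passes, our first attempt will be to fix its estimate in the dense analysis, where per-window variances become an option. We will compare that with a true-P analysis of the test traits before adopting it.

The simulator will receive P × W regions from a route that passes these checks. Failing that, we will forecast under several assumed proportions and favour schemes that do well across them.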